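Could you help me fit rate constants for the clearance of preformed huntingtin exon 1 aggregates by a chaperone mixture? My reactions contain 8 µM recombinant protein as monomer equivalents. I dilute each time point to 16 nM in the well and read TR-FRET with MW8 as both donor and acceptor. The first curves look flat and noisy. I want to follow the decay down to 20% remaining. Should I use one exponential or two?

Remeasure before fitting anything. This assay detects aggregates only above roughly 40 nM, so even your time zero probably reads as blank. Dilute just eightfold overall, to 1 µM, which leaves 200 nM at 20% remaining. Use 1 ng MW8-terbium and 10 ng MW8-d2 per 6 µl of well volume. The limit is approximate and the range spans only about two log units, so first titrate twofold in your reaction buffer to confirm proportionality from 200 nM to 1 µM. Picomolar sensitivity with this pair requires washed electrochemiluminescence.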